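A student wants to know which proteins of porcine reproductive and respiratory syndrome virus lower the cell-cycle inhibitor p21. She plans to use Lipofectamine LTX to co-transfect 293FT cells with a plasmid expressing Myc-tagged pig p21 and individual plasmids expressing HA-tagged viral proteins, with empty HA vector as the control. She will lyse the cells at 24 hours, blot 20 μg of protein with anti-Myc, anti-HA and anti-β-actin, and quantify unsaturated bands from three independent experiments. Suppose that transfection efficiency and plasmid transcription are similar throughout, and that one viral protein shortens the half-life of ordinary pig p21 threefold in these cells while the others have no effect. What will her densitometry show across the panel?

The amount of p21 reflects the balance between synthesis and degradation. With transfection and transcription similar, synthesis should be about equal across the panel, so the steady-state level will be proportional to half-life. Since p21 normally turns over within roughly an hour or two, 24 hours is ample for the difference to develop.

Could the Myc tag mislead her? A tag can shift p21's baseline expression or stability, but every lane contains the same construct, so that shift largely cancels on comparison with empty vector. To change the outcome, this short peptide would have to block the viral protein's action or create a new susceptibility. Nothing here suggests either, and the destabilising effect is already given as applying to ordinary p21.

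After normalising Myc to β-actin and setting empty vector to 1, she should find that one viral protein lowers p21 to roughly 0.33, a drop of about two-thirds across the three experiments. The other viral proteins will give values near 1, with their HA bands confirming that they were expressed.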